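When does a score tell you about something you never meant to measure?

Ecologists often treat a consensus land cover score as the percentage of ground under forest or crops. Yet the score also depends on whether the source maps agree. A species living where they disagree gets low scores for every class, and seems to avoid nearly all habitats.

Psychologists score how well people learn to ignore a location where distractions often appear. Easily distracted people have more distraction to overcome, so they tend to score higher. A link between distractibility and some other ability can then be credited to learning.

In both, a second quantity helps to decide who stands out.

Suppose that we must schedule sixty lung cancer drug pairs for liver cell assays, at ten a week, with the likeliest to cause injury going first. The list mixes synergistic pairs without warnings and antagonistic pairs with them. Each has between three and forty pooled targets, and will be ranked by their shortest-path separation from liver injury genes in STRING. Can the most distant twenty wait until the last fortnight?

The queue rests on a score that may also have two inputs.

| Score | Intended meaning | Other input |
|---|---|---|
| Land cover | Habitat | Map agreement |
| Suppression | Learning | Distractibility |
| Separation | Risk | Possibly target number or centrality |

Whatever the explanation, synergistic pairs without warnings tend to sit nearer to disease and toxicity genes alike, though less consistently for liver injury. The postponed twenty could therefore include the very pairs you wanted first.

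Raw proximity is no measure of risk, so build the schedule another way:

- Keep STRING edges scoring above 400, and propagate from the targets by a random walk with restart probability 0.5.
- Retain non-target genes above the elbow of the sorted probabilities.
- Run positive-tailed, preranked enrichment against the liver injury set, and confirm that flagged pairs tend to score higher.
- Assay the highest scores first. Don't schedule heart or nerve assays this way, as those rankings can remain backwards.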